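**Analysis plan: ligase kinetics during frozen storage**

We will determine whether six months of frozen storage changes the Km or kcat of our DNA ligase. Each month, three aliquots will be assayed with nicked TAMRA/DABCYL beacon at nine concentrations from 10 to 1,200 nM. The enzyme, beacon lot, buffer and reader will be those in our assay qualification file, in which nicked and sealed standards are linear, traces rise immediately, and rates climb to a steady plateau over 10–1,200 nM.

Fit all nine concentrations to v = Vmax[S]/(Km + [S]) by nonlinear regression, separately for each aliquot. The upper concentrations define the plateau and so anchor Vmax.

A shortened series is called for when beacon traces lag or rates turn downward, as they can from around 300 nM, while gel rates stay up. Our qualification covers this beacon, ligase and reader across the entire planned range, with linear standards and neither symptom. The full series therefore applies, and no gel comparison or further range test is scheduled.

Rates for the fit will come from the routine calibration. Each initial fluorescence slope will be divided by the difference between the sealed and nicked standards' slopes, expressed as fluorescence per nM. Turnover will be calculated as kcat = Vmax/[E], with the same nominal enzyme concentration used every month.

For each time point, we will tabulate the mean and standard deviation of both constants across aliquots. We will then regress each constant on storage time and report its change over six months with a 95% confidence interval.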